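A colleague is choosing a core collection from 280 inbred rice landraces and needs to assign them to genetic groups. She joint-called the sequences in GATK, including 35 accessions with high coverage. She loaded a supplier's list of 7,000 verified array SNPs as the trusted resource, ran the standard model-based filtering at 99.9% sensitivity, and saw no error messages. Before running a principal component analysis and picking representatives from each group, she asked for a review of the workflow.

The supplier's list went in without anyone examining how those positions were called in these samples. The polymorphisms are real, but some may have ambiguous mapping or strand bias in her reads. VariantRecalibrator takes their annotations as examples of good calls. At 99.9% sensitivity it can also reject only about seven of the 7,000 truth sites, so even a small percentage of bad markers can dictate the cutoff. The false SNPs admitted with them could blur the groups she intends to sample.

I recommend repeating the filtering before choosing any accessions.

She should first extract the array sites, with annotations, from her raw VCF and remove those showing QD < 2, FS > 60, MQ < 40 or SOR > 3. She should check these thresholds against her histograms and record how many markers survive. The survivors must replace the original list for both training and truth. This is the essential change, since leaving the old list as truth would still force a permissive cutoff.

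Next, she should set the prior to about 13, which follows from Q = −10 log10(1 − p) with p = 0.95. The input remains the full raw callset. A reasonable starting model uses DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, applied at 99.9%.

The benefit has only limited, indirect support, so she should test it. Her high-coverage accessions can provide a reference set of hard-filtered SNPs with complete genotypes, at least two copies of the minor allele and at most 20% heterozygosity. She should then take her original run, the new run and a plainly hard-filtered set, and subtract the SNPs common to all three. Each remainder should recover the reference's principal component clusters and approach its linkage disequilibrium decay. Smeared clusters or unusually fast decay point to noise and would justify a tighter tranche, although the reference is not independent truth.

Once the new calls pass, she can define groups from all retained SNPs and select the core collection.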